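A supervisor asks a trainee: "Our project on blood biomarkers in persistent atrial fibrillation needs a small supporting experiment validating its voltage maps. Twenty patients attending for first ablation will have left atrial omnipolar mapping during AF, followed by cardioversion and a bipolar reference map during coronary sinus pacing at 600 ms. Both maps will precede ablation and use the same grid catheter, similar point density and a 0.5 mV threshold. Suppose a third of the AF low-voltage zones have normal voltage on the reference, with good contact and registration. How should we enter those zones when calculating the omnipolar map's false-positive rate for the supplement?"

Calling these zones false positives would mean that the paced map shows the omnipolar map to be wrong, so I need to see whether it can. Contact and registration are good, catheter and density are matched, and neither map follows ablation. I can set those explanations aside.

But rhythm and electrogram type both change between maps. During AF, rapid activation, wavefront collision and incomplete recovery reduce amplitude. Pacing at 600 ms lets tissue recover and activate coherently, so 0.5 mV does not mean the same thing in both states. Omnipolar processing reduces directional dependence and generally gives voltages at least as high as the corresponding bipoles, which makes it an unlikely cause of the lower readings. Rhythm is the likelier cause, and both measurements could be accurate.

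Does normal paced voltage at least establish healthy tissue? Some zones may well be healthy muscle activated chaotically. Others may contain patchy fibrosis or poor coupling that shows up at fast rates, with enough surviving muscle to exceed 0.5 mV during slow pacing. These maps cannot tell me the proportions. That matters for a biomarker project, because I could be labelling relevant remodelling as measurement error. I have no better grounds for counting the zones as true positives, and dropping them would inflate agreement.

I could define paced low voltage as the target by convention, but the resulting figure would only describe how well one map predicts the other. Even then, a third would be the fraction of AF-positive zones unconfirmed, whereas a false-positive rate needs all reference-negative sites as its denominator.

Reporting a false-positive rate therefore carries a substantial risk of presenting a rhythm effect as omnipolar error. I would enter the zones as discordant, low in AF and preserved during pacing, and report per-patient agreement in place of that rate, stating that their tissue status is unresolved.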